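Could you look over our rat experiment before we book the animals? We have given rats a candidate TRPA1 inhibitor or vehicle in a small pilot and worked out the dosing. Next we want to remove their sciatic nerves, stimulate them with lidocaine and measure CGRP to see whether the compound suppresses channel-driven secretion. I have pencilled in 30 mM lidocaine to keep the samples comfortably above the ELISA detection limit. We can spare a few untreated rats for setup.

Start at 10 mM, and use the spare rats to verify it. In mouse sciatic nerve, release at 10 mM almost vanishes without either TRPA1 or TRPV1. Raising lidocaine to 30 mM actually lowers normal release and recruits channel-independent secretion, partly from internal calcium stores. An effective inhibitor could therefore look useless.

Those concentrations need calibrating in rats. Test separate nerves at 10 mM in normal buffer, in calcium-free buffer, and with established blockers of both channels. Accept the concentration if release is clear and both controls largely remove it. Otherwise, try neighbouring concentrations and choose by channel dependence.

Use carbogen-gassed synthetic interstitial fluid with 1.5 mM calcium. Add lidocaine hydrochloride monohydrate at 2.89 mg/mL and confirm pH 7.4. Wash each nerve for 30 minutes at 32°C, then collect five-minute fractions in buffer, buffer, lidocaine and buffer, stimulating only once. If your inhibitor is reversible, keep it in the treated nerves' baths so that it does not wash out. Subtract the second fraction's CGRP from the third's, and compare treatments by Mann–Whitney test.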